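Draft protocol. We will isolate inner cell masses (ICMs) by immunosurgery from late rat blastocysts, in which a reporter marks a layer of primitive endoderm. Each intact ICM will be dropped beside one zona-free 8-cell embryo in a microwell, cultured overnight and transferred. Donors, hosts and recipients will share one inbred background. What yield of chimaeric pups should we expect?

Comments. Immune rejection is the usual worry with grafts, but the shared background makes it an unlikely obstacle.

I am more concerned that a graft with two different surfaces must be wrapped by its host, while chance decides which surface is met first. A polarised cell sheet left facing outward can stay there, probably because another epithelium cannot spread across it. Cells that have yet to form an epithelium seem able to surround it if they touch it directly.

Here the sheet is the endoderm, and the wrapping is host trophectoderm, which a late ICM is not expected to supply. In mice, outward-facing endoderm remains on the surface in place of trophectoderm, and the resulting blastocysts can implant but fail to reach term. I suspect that rats behave similarly. I can't give a yield, but expect it to be lower than cavitation or implantation would suggest.

The mouse remedy is to place the endoderm against the blastomeres, with the epiblast facing away. Try it as follows.

1. Locate the endoderm under a fluorescence stereomicroscope, keeping ICM and host apart.
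2. In handling medium with phytohaemagglutinin, starting from the mouse dose of 300 µg/ml, turn that face to the host and nudge until they adhere.
3. Rinse, and recheck orientation in the well.
4. Pilot both orientations and stain for CDX2. If rats follow mice, the endoderm-first pairs should have continuous trophectoderm enclosing all donor cells. Confirm this before transferring any.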